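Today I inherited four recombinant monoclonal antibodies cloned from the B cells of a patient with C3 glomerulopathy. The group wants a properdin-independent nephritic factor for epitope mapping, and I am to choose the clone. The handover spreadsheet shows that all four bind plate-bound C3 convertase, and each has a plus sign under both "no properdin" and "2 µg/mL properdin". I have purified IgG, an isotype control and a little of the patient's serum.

I cannot choose from those plus signs. A properdin-inhibited antibody could earn both while doing almost nothing in whole serum. If the fraction of binding left is roughly 1/(1 + concentration/IC50), where IC50 is the half-maximal inhibitory concentration, a clone with an IC50 of 2 µg/mL keeps half its signal in our assay. That could easily clear the cutoff. Raw absorbances will not settle it, since properdin lowers binding of independent antibodies as well.

So I need stabilization data first. I will mix the patient's serum equally with normal serum, let convertases form on rabbit erythrocytes under C5 blockade, and develop lysis in a second stage. One time course gets Salp20 at 6.25 µg/mL of undiluted serum to block properdin, and the other gets none.

The serum may contain a mixture of antibodies, so each clone needs its own test. I will add each to normal serum under both conditions, with the isotype control alongside, and confirm in properdin-depleted serum.

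I must wait for each control to reach background, probably 30 and 40 minutes with properdin and 50 and 60 without. My score is mean lysis at those times divided by that of the matching normal pool in the same run. Each cutoff is the healthy donors' mean ratio plus three standard deviations, and I will watch for a donor with activity of their own.

I want a clone that stabilizes convincingly either way. One that needs properdin is dependent. One that is strong without it but feeble with it is inhibited.

Then I will titrate properdin during ELISA assembly, using zero, 0.5–4 µg/mL and some higher points. After subtracting C3b-only signals and normalizing to zero properdin, I will fit three-parameter logistic curves and compare IC50 values and confidence intervals with functionally typed IgG. There are no validated thresholds, and serum values may not transfer to monoclonals, so function decides any borderline case.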